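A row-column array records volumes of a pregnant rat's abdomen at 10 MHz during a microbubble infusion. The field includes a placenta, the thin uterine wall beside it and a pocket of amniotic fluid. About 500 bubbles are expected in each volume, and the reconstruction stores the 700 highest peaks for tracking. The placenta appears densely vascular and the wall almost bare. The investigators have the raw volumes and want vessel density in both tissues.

Reconstruct once with the 700-peak cap removed, changing nothing else, and compare the wall with the amniotic fluid. The reason follows from how peaks arise.

Each volume sums bubble echoes, tissue clutter and noise. Consider a wall bubble of amplitude a. Let B(a), C(a) and N(a) count the bubble, clutter and noise peaks brighter than it. Under a cap K, it survives only if

B(a) + C(a) + N(a) < K.

The expected bubble count constrains B alone. If 450 placental bubbles outshine it, just 250 brighter artifacts exclude it. Because wall bubbles tend to be dim together, the entire layer can vanish. This mechanism is inferred and has little direct testing, but coherent vessels emerging above the fluid background would confirm a processing loss.

Removing K also admits more false peaks. Measurement therefore requires shrinking C and N before localization:

1. Register the volumes by phase correlation so that tissue stays aligned.
2. Apply singular value decomposition across about 800 volumes, discarding the tissue components up to the curve's first inflection.
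3. High-pass any remaining tissue signal. The Doppler relation gives the axial speed below which flow is suppressed: v = c × cutoff / (2 × transmit frequency). With sound speed c = 1,540 m/s, 50 Hz gives about 4 mm/s here. Reduce the cutoff for slower vessels.
4. Calculate the standard deviation of intensity in the fluid and subtract it across the dataset. This assumes that the fluid's noise is representative.
5. Divide the signal by temporal frequency sign and handle the two flow directions independently.
6. Localize with a Gaussian point spread function and no routinely reached cap. Begin at three samples per axis and compare sizes, since these starting values come from planar imaging.
7. Connect positions by optimal assignment and reject tracks shorter than 10 consecutive volumes, because noise seldom persists.

Measure density when the fluid is nearly empty, the beds are distinct and the unforced counts are plausible. A wall that remains bare is "not reconstructed with these settings" until filtering, coverage, sensitivity and perfusion have been examined.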